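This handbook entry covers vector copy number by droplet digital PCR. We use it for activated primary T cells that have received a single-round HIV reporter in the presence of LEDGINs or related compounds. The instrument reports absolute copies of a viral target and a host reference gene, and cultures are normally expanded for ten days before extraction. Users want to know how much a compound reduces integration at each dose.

1. Harvest around day 3. Expressing cells appear to be outgrown while silenced proviruses persist, so late counts, however precise, can flatten or invert inhibition.
2. Use nested Alu-LTR qPCR normalized to a single-copy gene, because ordinary droplet assays also count unintegrated DNA. Fit treated/vehicle ratios against dose.
3. Repeat around day 7 and divide by each culture's day 3 value to detect selection. If this retention rises with dose, report late counts as persistence.
4. Check retention for each donor, because the evidence comes from few donors and outgrowth is inferred.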